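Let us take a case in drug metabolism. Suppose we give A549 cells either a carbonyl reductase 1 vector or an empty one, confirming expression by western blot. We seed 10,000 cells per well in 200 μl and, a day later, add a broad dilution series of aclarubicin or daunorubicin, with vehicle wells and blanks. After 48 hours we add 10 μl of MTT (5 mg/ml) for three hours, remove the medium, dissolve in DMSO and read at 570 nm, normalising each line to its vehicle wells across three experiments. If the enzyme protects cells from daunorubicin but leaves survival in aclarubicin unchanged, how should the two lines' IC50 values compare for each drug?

We begin with what the enzyme does. Carbonyl reductase 1 uses NADPH to reduce the side-chain ketone of daunorubicin, giving daunorubicinol, which is less effective at killing tumour cells. Cells with extra enzyme therefore need more drug in the medium to suffer the same damage. The empty-vector cells have some reductase of their own, so we are measuring the protection added on top of that.

Since MTT also depends on a reduction, we might wonder whether the enzyme or aclarubicin could change the colour without changing survival. Suppose the extra reductase did alter the amount of formazan made per cell. It would do so in that line's vehicle wells too, and a constant factor cancels when we normalise. Aclarubicin is yellow and absorbs little at 570 nm, and we remove most of it with the medium before adding DMSO. Any direct effect it had on dye reduction would also be shared by the two lines at each dose. To create a false difference, we would need a substantial effect that depended on both the dose and the line, and nothing here gives us reason to expect one. We can take the normalised absorbance as a fair comparison of the viable cells remaining.

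We then plot percentage viability against the logarithm of concentration, fit a curve for each line and drug, and compare the IC50 values across the three experiments. Protection moves a curve to the right, by an amount that depends on how much extra enzyme activity the vector supplies, while unchanged survival leaves it in place.

For daunorubicin, we expect a higher IC50 in the carbonyl reductase 1 cells than in the empty-vector cells, giving a ratio above one. For aclarubicin, we expect overlapping curves and the same IC50 within experimental error, giving a ratio close to one.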